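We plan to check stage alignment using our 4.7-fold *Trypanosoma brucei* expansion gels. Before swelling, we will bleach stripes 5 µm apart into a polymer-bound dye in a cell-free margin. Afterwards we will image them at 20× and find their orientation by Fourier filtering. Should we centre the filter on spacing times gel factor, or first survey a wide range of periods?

Centring it that way applies a calibration in advance, which is risky when the number comes from one kind of thing and is used on another. Viral doses meant to reach many cells, for example, give newborn mice dozens of vascular lesions when only a few are wanted, possibly because young vessels are especially susceptible. In gels like yours, the trypanosome's microtubule corset repeats at about 300 nm instead of the predicted 235, probably owing to its composition.

That error needs two different materials, however, and your stripes are marked in the very polymer whose swelling you measured. Take the first option. Multiply 5 µm by 4.7, centre your usual filter on 23.5 µm, and read off the orientation. You need no preliminary survey.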